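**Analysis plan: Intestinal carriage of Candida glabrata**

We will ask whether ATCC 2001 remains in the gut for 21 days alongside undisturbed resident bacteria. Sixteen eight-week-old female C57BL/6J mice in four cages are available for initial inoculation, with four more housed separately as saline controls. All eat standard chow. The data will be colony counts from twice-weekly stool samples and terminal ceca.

This cohort will serve as a pilot, receiving 10⁸ cells once and drinking plain water, because antibiotics disturb bacterial competitors. Cecal burdens near 10³ CFU/g are plausible, but that expectation rests on one facility. Clearance within 2–6 days occurs elsewhere, without explanation. We will plate undiluted homogenates, with detection limits of 200 CFU/g or lower, and report fraction positive and log CFU/g. Success requires negative controls and a plateau through day 21 in most mice, however low. Losses will count as clearance once inoculum viability and sensitivity are verified.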